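Anyone growing dendritic cells from mouse marrow would expect a week of culture to reveal which progenitors make them. Yet granulocyte-monocyte progenitors yield most only after the second week, probably because they pass through several intermediate stages. At the customary harvest they seem unproductive.

Similarly, the drug Yoda1 dehydrates red cells within half an hour in calcium-rich saline, but needs about six hours in RPMI medium, probably because calcium is lower there. On the saline schedule it seems inert. In both cases, a clock borrowed from a quicker system turns delay into apparent failure.

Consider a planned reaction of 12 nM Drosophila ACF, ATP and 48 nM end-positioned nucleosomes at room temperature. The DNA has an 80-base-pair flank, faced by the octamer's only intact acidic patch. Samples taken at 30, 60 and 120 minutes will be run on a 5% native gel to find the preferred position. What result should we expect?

This schedule is also borrowed, from ordinary centering assays, and cannot register anything much slower. The two-hour sample corresponds to the one-week harvest, while scarce enzyme, like the culture medium, is the condition that stretches the response. Expect the band to rise and apparently settle, inviting the false conclusion that these nucleosomes prefer the center.

What follows is a particular fact about ACF. The octamer continues toward the far end, but with limiting enzyme this takes overnight to days. Slow equilibration is the likely reason: ACF binds in pairs, and here at most one nucleosome in eight can carry a pair.

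To see the band fall again, add samples at 4, 17, 48 and 90 hours. Set up a companion reaction with 120 nM ACF, sampled from 15 seconds, which should display both phases much sooner. Name a preferred position only if the late lanes stop changing and resemble that companion.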